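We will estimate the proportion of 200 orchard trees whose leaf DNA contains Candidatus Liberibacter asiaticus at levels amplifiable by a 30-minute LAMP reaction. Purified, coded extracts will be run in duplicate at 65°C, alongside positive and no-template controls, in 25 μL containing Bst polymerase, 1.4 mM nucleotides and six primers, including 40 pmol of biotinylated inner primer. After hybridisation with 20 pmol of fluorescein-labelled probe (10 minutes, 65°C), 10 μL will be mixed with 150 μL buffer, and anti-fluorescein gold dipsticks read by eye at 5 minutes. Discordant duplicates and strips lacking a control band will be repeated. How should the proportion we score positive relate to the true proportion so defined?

My first question is whether reading by eye could miss products that a gel would show. Successful LAMP generally makes abundant product, so only reactions just taking off at 30 minutes should be faint. Trees with too little DNA to amplify fall outside the definition anyway.

Next I consider what else the labels do. Each strip receives at most about 16 pmol of biotin and 8 pmol of fluorescein. Free primer competes for the test line, and free probe competes for the gold. However, a positive reaction incorporates much of the primer into products carrying multiple labels, so competition is unlikely to erase a band. The buffer dilutes the salts and nucleotides without melting the hybrid, and magnesium pyrophosphate is too sparse to block the membrane.

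Finally, hybridisation means opening tubes and giving active Bst ten more minutes at 65°C. That could promote a borderline reaction, extend a probe-primer dimer or spread amplicon. Borderline samples should be few, systematic artefacts would appear in the no-template controls, and sporadic carryover would mostly produce discordant duplicates, which are repeated.

I expect the scored proportion to match the true proportion, as defined, closely, with occasional disagreement at the detection limit and no substantial bias in either direction.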